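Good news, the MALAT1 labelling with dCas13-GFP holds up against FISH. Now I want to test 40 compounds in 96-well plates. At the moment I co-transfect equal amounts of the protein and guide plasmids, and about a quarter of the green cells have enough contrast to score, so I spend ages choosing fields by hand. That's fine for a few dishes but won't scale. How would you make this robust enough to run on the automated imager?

I'd make a stable line with low dCas13-GFP expression, because excess unbound protein is probably what spoils the other three quarters. Introduce the protein by lentivirus at an MOI of about 0.3, using a weak or doxycycline-inducible promoter, then add the guide on a selectable vector. Sort dim, medium and bright pools, keep whichever gives the best contrast, and bank it early. Clone only if the pool stays patchy, and recheck against FISH. Allow four to six weeks.

If you need results sooner, try protein to guide plasmid ratios of 1:3, 1:5 and 1:10 at constant total DNA. Transfect one bulk batch and replate it so all wells share the same transfection.

Use glass-bottom plates, aim for 60 to 70% confluence, and image 9 to 16 fixed fields per well at 40x. Segment on a nuclear stain and gate on mean GFP. Never gate on contrast, since that would discard cells in which a compound disperses MALAT1.

First run a plate of DMSO and a transcription inhibitor such as DRB, aiming for a Z′ around 0.5 or better. Then screen in triplicate with matched DMSO, tracking cell counts and GFP levels, and confirm hits by FISH. If you only need one endpoint, FISH alone may be quicker for 40 compounds.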